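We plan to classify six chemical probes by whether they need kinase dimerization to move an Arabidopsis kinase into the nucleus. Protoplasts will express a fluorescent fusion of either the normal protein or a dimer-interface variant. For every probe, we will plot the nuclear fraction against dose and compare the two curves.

Reduced relocation alone will not determine classification, because changing a dimer interface can also lower affinity for particular compounds. Each probe will therefore undergo two qualifying tests. Tracer competition on both purified proteins, corrected for their respective tracer affinities, must show preserved binding. An interaction assay in protoplasts, spanning the imaging doses, must show that the variant has lost probe-induced dimers. For qualifying probes, we will score abolished relocation as evidence of dependence and preserved relocation as evidence of independence. All other probes will be listed with their curves as unclassified.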